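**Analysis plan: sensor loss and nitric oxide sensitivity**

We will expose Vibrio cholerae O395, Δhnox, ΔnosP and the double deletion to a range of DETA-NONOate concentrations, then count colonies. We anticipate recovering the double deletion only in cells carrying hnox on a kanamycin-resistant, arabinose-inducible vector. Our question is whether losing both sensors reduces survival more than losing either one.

**Strain preparation.** We will analyze a cured double mutant. This strain grows close to wild type without the vector, so depletion would add uncertainty about residual protein for no benefit. After passage in LB lacking kanamycin, replica plating will identify sensitive clones.

**Genotype.** Genomes will be sequenced before and after curing, and every difference from wild type reported. The existing mutant has a small unintended nadC deletion at both stages. Whether it arose by chance or helped during counterselection is unsettled, but restoring nadC does not change the cured strain's growth.

**Extra mutations.** For each one in our isolate, we will restore the gene, confirm expression and measure growth. We will also challenge a strain lacking only that gene.

**Outcome.** All four main strains will be assayed together without kanamycin or arabinose. Survival will be treated colony counts divided by matched untreated counts, compared on a log scale across independent cultures. The cured mutant has a modest defect at high donor doses, so the range will include them.

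**Decision.** We will attribute reduced survival to sensor loss where the verified null shows it and the extra-mutation controls do not account for it.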